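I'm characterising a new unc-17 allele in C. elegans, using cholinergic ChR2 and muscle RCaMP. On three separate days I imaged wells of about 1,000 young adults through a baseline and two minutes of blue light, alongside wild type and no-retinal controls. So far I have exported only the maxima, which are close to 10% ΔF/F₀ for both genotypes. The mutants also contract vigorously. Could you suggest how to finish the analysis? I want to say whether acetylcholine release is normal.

Your signal arises when released acetylcholine excites muscle, so its height reflects both transmitter supply and muscle responsiveness. Loading mutants probably compensate with more excitable muscle, allowing normal maxima and strong contractions despite very poor release. Your numbers therefore cannot clear this allele, but the rest of each recording can reveal a defect.

Export the complete traces, take out the blue-light offset, and confirm that the no-retinal controls stay level. Then rescale each well as N(t) = ΔF(t)/ΔF(peak) and subtract the wild-type curve from the mutant curve. A loading defect should drive the difference below zero from roughly 20–25 seconds onward.

Choose 90–120 seconds as your window now, average N(t) within it, and compare genotypes across your three days. If you tune the window, confirm it on fresh animals, because this score has not been validated. Check time to peak as well, as a late response can mimic endurance.

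If the mutant scores consistently lower, report a normal peak with increased fatigue. These patterns rest on few alleles, and establishing the mechanism will take further work, including electrophysiology.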